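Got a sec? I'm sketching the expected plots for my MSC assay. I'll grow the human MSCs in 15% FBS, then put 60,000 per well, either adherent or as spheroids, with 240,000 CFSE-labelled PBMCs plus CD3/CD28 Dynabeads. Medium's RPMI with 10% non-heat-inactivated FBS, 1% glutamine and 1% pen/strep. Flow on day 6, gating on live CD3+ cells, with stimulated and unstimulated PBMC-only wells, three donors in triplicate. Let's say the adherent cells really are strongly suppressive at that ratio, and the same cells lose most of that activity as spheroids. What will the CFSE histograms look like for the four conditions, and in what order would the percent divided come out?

CFSE is split between daughter cells, so each division halves the fluorescence and moves a T cell one step left on a log axis. CD3/CD28 beads drive several rounds by day 6. Suppressive MSCs, acting through IDO, PGE2 and other mediators, both keep cells from entering division and limit how far the responders get.

The unheated FBS made me think briefly about complement, but fetal serum has little activity, you're diluting it to 10%, and human cells grow routinely in it. It's also in every well, including the PBMC-only controls, so it's very unlikely to create or hide a large difference between MSC formats. I'd keep the medium as it is.

Unstimulated PBMCs will give one narrow, bright peak on the right, with almost nothing below it. Stimulated PBMCs alone will give a small undivided peak and a ladder of dimmer peaks, with most cells roughly three to six divisions along and the dimmest generations merging.

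With adherent MSCs at your 1:4 ratio, the bright undivided peak will dominate, with a modest shoulder or one or two small division peaks. With spheroids, the histogram will look much like the stimulated control, perhaps with a slightly larger undivided peak and a little less dilution.

So percent divided will run **stimulated alone ≥ spheroids >> adherent > unstimulated**. As rough sketching values for the share of live CD3+ events below the undivided peak, I'd use 80–95%, 65–85%, 10–35% and under 5%, respectively. If your software back-calculates the percentage of starting cells that divided, the numbers will be lower, but in the same order.

Set the undivided gate on each donor's day 6 unstimulated wells, average the triplicates, and compare each coculture with that donor's stimulated control. The heights will vary between donors, but the adherent-versus-spheroid gap should be obvious in all three.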